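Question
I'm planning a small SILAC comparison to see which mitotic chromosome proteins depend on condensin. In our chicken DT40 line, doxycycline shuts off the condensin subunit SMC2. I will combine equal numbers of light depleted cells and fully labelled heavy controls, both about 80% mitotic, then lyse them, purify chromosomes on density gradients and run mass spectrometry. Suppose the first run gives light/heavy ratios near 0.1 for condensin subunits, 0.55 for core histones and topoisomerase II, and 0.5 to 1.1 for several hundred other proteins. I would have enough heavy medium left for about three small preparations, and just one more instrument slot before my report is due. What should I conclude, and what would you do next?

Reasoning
Start with the histones, because they measure how much chromatin each culture contributed. Condensin loss is unlikely to remove half the nucleosomes, so 0.55 probably reflects poorer recovery of depleted chromosomes. Unequal mitotic indices and incomplete labelling are poor explanations, given your matched cultures and fully labelled controls. Dividing by 0.55 puts condensin near 0.18, topoisomerase II at 1, and everything else between 0.9 and 2.

The tempting reading is that only condensin is lost, while some proteins increase. But would a protein that really needs condensin necessarily look depleted?

Your light and heavy chromosomes share a lysate. Any protein that dissociates and rebinds during preparation samples a pool that is roughly half light and half heavy. Even if it bound exclusively to control chromosomes, it could emerge with a raw ratio near 1, looking twofold enriched after normalisation. Cytoplasmic contaminants would give that ratio too. Your range, running from the histone value to about the input ratio, is just what varying exchange or contamination would produce.

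Does the low condensin ratio exclude exchange? It does not, because SMC2 is depleted from the light cells altogether, leaving little intact light complex to exchange. Core histones are known to bind very stably, so they cannot vouch for looser proteins either. I am confident that depletion worked and fairly confident about unequal recovery. Exchange remains a risk, but these data cannot establish that the other proteins are independent of condensin.

A repeat or label swap with the same early mixing would preserve that ambiguity. Keeping the lysates apart removes the opportunity for exchange, at the price of more variation between gradients.

I would use the remaining medium for three small control preparations, each purified alongside a separate depleted preparation. Denature them before combining, match light and heavy by histone content, and pool them for the last slot if it allows only one run. Report proteins that now fall well below the histones as candidates for condensin dependence, and leave the apparent gains unclaimed.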